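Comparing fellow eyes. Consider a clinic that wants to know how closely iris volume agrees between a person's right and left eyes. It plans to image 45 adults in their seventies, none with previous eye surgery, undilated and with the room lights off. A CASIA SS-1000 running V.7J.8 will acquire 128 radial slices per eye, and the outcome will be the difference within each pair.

Subtracting the displayed volumes is customary, but it mixes anatomy with outlining error. Even on clear scans, this software routinely clips the iris root and pupil margin. Iris volume averages 7-10% below expert tracing, against a chamber excess of about 1%, and the shortfall varies widely between eyes, so cancellation cannot be assumed. Why is tissue missed? A reasonable guess is that pigment dims the borders, though the software may simply define them differently. Extend the iris to the ciliary body junction and pupil margin on every slice, recompute, and only then subtract.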